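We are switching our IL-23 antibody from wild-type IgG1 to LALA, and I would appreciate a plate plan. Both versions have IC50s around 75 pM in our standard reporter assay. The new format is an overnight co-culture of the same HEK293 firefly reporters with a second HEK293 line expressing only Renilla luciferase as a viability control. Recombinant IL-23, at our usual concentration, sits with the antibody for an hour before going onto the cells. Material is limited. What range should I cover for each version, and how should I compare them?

A hasty forecast would mark the LALA antibody down tenfold because this is a co-culture, and you would spend material on concentrations you do not need. That loss arises when cells secrete cytokine continuously beside the responders, apparently because antibody must keep intercepting it at high local concentration. If those producers carry CD64, wild-type IgG1 can anchor there and remain near its soluble potency, while the silenced version falls behind.

Your second line only reports viability. The IL-23 arrives as a single dose that has already met the antibody, and HEK293 cells lack CD64. Expect both versions near 75 pM and run a normal neutralization assay.

1. Seed the two lines at a fixed ratio. Confirm that your usual IL-23 dose gives a strong signal that is still below saturation.
2. Prepare ten threefold dilutions of each antibody, with final concentrations running from 10 nM to about 0.5 pM.
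3. Incubate each dilution with IL-23 for the same hour, then transfer it to duplicate wells. Keep both antibodies on one plate.
4. Include wells with IL-23 alone, wells without IL-23, and wells with IL-23 plus an irrelevant antibody at the top concentration.
5. Read at your established time. Check that Renilla is steady across doses, then scale the firefly signal between the unstimulated and IL-23-only controls.
6. Fit a four-parameter curve for each antibody and confirm that both plateaus are covered.
7. Repeat on three days, average the log IC50s, and convert back to concentrations. Report both values and the LALA to wild-type ratio with its confidence interval.

That ratio should be close to one. If both curves move together, look at the cytokine's activity and the cell density. If only one moves, check that stock for a concentration error or aggregation before attributing the difference to its Fc.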